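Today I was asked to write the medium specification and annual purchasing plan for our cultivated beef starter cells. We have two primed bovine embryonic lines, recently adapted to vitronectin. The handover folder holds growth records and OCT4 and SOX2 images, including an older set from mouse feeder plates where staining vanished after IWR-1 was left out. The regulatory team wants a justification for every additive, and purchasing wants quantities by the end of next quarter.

Quantities depend on the ingredient list, and my only justification for IWR-1 comes from a system we no longer use. Feeders probably supply the WNT it counters, although that is an inference. On vitronectin with FGF2 and Activin A, bovine cells can hold both markers without it for at least four passages. Copying the recipe could commit us to buying and documenting an unnecessary additive. Labs disagree on this, so I need our own answer.

First, I'll fix the reference medium as N2B27 with 1% low-fatty-acid BSA, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1. I'll split 1:5 to 1:10 every three to four days, seeding on vitronectin with 10 µM Y-27632.

Next comes the deciding experiment. Both lines get IWR-1 alone, neither compound, 3 µM CHIR99021 alone, or both compounds. I'll withdraw IWR-1 on feeders alongside to confirm that I can detect marker loss. After four to five passages, roughly three weeks, I'll compare growth, OCT4 and SOX2.

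On vitronectin, I expect loss only with CHIR99021 alone. Since it activates WNT, that would show that the cells remain sensitive and the inhibitor works, but normally has little to block. If the arm with neither compound fails, IWR-1 stays while I check for residual feeders and endogenous WNT.

I'll justify the growth factors by omitting each separately. I expect death in about two passages without FGF2 and differentiation without Activin A. I won't budget for 3 ng/mL TGFβ1 as a substitute, because that dose does not replace Activin A.

Finally, a few weeks of staining cannot support a production specification. Permanent omission needs stability beyond 30 passages, a normal karyotype and differentiation capacity without the inhibitor. I'll list IWR-1 as provisional, order enough for validation and any derivation or feeder work, and defer the bulk purchase.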